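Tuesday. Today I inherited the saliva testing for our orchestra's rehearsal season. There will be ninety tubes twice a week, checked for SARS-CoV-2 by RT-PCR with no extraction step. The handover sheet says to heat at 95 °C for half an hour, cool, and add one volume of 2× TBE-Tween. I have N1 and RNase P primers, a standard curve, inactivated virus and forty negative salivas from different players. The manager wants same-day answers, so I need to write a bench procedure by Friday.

I must let each buffered tube stand upright for at least five minutes at room temperature, then take 5 µL from the top for the 15 µL of master mix. My instinct with lumpy material is to vortex just before pipetting, but that can carry particles into the well, where they probably inhibit the reaction. The resulting delay can push a clear positive past the cutoff. So I will do all my mixing when I add buffer, never flick between wells, and restart the timer if I touch the sediment.

The evidence is thin and other labs have had mixed results, so I should check this with our reagents. I will spike the forty salivas separately before heating, at about a million genome copies per mL, and run replicates both mixed and settled. Then I can compare detection rates and observed minus expected Ct.

The manager also needs to know that some settled samples will lose the viral signal with RNase P looking perfectly normal. A feverish player who tests negative gets a swab.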